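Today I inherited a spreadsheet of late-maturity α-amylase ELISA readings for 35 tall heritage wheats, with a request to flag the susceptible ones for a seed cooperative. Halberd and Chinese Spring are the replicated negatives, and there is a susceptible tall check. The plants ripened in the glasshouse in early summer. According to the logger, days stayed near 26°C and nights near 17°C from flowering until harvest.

Rejecting these negatives because I saw "summer" would waste a usable run. Their 7B resistance can falter when a cool shock follows warm growth, inflating the cutoff and calling for verified negatives like Hartog and Janz. Reports on that conflict, so I would compare shocked and unshocked standards before using such a treatment. But this logger shows no shock. I'll keep Halberd and Chinese Spring, calculate their mean log optical density plus three standard deviations, confirm that the susceptible check exceeds it, and flag the entries above it.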